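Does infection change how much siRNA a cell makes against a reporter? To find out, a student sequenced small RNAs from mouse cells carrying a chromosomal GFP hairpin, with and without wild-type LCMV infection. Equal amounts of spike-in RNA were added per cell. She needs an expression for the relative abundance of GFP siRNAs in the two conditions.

An unwanted RNA inflates a count only if it matches both the size and the sequence being counted. LCMV's G-extended terminal RNAs, which appear largely Dicer-independent, can reach 21–23 nt, so they need separate tallying when viral siRNAs are measured. Here the target is GFP, which the virus lacks, so their contribution is zero. Ordinary counting follows: abundance equals GFP-matching 21–23-nt reads divided by spike-in reads. Divide the infected value by the uninfected value to obtain the fold change.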